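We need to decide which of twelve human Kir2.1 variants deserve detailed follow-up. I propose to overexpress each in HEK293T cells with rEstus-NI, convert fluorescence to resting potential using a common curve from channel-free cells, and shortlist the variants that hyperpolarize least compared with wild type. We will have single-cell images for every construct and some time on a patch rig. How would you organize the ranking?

Spend the rig time validating the voltage readout before ranking anything. Overexpressed Kir2.1 compresses ASAP-type responses and displaces their midpoints toward positive voltages, and the human channel does suppress rEstus-NI. Your common curve could turn differences in sensor behavior into apparent differences in channel function.

1. Bring in rEstus2s-A79W as a candidate. It virtually escapes interference from mouse Kir2.1 in HEK293T cells, with slightly slower kinetics, but that protection is not established for the human channel.
2. Use 0.5 µg each of sensor and channel DNA per 35-mm dish. Give controls the same sensor dose with filler plasmid.
3. Clamp several cells per group from −120 to +80 mV, starting with wild type. Confirm its current and include high expressers.
4. Accept the sensor if response amplitude, midpoint and cell-to-cell spread match the controls. Extend the comparison to any variant whose optical value will decide your shortlist.
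5. If the curves differ, try the nonconducting V302M mutant. Continued distortion calls for another sensor and a fresh comparison. If the distortion goes away, inspect your clamp and verify that the mutant is expressed.

As for why this happens, the explanation is unsettled. Channel current is unnecessary, and certain mutations in the sensor's S1 helix weaken the effect. Kir2.1 might pack against that helix, but binding is not established, and an indirect route, perhaps through nearby lipids, is possible. Your comparison will not distinguish these ideas, and the plan is the same under either. What matters practically is that even a variant passing no current may distort the sensor.

Substituting another channel would defeat your purpose. Calibration at matched Kir2.1 expression is something to try, but its benefit is unproven and the scatter will stay. Rank by imaging if a sensor passes the comparison, and otherwise build the shortlist from resting potentials measured with the electrode.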